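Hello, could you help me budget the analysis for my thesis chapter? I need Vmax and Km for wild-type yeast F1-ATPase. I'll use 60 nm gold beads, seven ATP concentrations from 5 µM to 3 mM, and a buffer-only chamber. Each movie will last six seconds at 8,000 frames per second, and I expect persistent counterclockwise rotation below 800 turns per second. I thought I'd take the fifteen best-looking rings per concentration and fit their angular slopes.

Those rings would give you a Vmax about 20% lower than power-spectrum analysis gives for this enzyme and bead. Km would be similar and the curve convincing, so nothing would alert you. Spend your time on a script that both selects and measures spectrally.

1. Track everything, including blobs. Drop pairs and tracks that hop between beads.
2. Take the two-sided power spectrum of x + iy, with forward power F and reverse power R.
3. Calculate sum(F − R)/sum(F + R) up to 4,000 Hz. Start at 10 Hz or 5% of that concentration's typical speed, whichever is smaller.
4. For pausing beads, retain the longest run above a third of their top speed.
5. Fit a Gaussian to F − R and take its center as the speed.
6. Accept scores of at least 0.15 overall and 0.2 while running, provided the Gaussian accounts for at least 80% of the area.
7. Tune the score limits using buffer-only and backward detections.

Don't feed the blobs into your angle code, because noise across the center erases turns. Fit Michaelis-Menten kinetics to the mean spectral speeds, and name the method in your chapter.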